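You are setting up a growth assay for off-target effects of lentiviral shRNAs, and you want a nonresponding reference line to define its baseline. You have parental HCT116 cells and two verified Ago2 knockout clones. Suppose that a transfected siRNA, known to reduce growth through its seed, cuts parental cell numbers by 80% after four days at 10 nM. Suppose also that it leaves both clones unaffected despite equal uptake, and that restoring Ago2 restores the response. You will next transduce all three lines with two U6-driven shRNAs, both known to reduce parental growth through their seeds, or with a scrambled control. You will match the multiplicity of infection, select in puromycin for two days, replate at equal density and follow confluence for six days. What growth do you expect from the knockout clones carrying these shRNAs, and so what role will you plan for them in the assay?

The siRNA result is convincing as far as it goes. Equal uptake excludes a delivery failure, and two clones plus a rescue make a clonal accident very unlikely. That duplex, at 10 nM over four days, needs Ago2 to reduce growth. But does seed activity in general need it? Ago2 is distinctive for cleaving extensively paired targets, whereas seed matches act through the microRNA route of repression and deadenylation. Ago1, Ago3 and Ago4 can all do that, and my clones still have those genes.

Why, then, did the siRNA fail? Ago2 is usually a large share of the Argonaute pool, so a single dose, diluted at every division, may have loaded too little of the remainder to affect growth. An integrated U6 cassette supplies hairpin continuously, giving newly made Ago1 and Ago3 a steady source of guide. It will do so through two days of selection and six of measurement, at least twice the siRNA exposure. Nor can I count on a processing block, since conventional hairpins are cut by Dicer, and only unusually short designs rely on Ago2.

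Matched infection and the scrambled control should account for viral and puromycin stress, and equal replating removes differences in starting density. None of these prevents the remaining Argonautes from repressing seed targets. If they do, and I have defined the knockout response as zero, I will subtract real toxicity from every measurement. A hairpin that slowed parental and knockout cells equally would appear to have no seed effect at all.

I therefore expect both shRNAs to reduce growth in both clones, possibly later or less than in the parent, though labs have reported conflicting results on whether expressed hairpins stay active once Ago2 is gone. I am moderately confident of the direction and unsure of the size, because the complete siRNA resistance could mean that little Argonaute capacity remains. I will run the clones as experimental lines that test Ago2 dependence, and take each line's baseline from its own scrambled control. I will also include seed-mutated versions of the two hairpins, so that any slowing can be attributed to the seed.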